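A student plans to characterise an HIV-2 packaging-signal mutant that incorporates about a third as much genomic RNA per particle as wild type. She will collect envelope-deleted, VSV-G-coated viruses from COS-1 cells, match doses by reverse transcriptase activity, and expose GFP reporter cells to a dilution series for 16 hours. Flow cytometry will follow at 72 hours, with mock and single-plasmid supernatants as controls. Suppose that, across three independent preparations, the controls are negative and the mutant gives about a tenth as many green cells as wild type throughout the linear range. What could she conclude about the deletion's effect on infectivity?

Reverse transcriptase activity is measured on an added template, so it matches doses by roughly the number of particles, whatever RNA they contain. Because the viruses lack their own envelope gene, they infect only once, and in the linear range the number of green cells is proportional to the number of successful infections. Both enter through VSV-G.

Green cells could in principle arise from carried-over plasmid or protein, but the negative single-plasmid and mock controls argue against this. Any small background shared by both viruses would also narrow the difference between them.

She can conclude that the deletion reduces single-round infectivity about tenfold per unit of reverse transcriptase. If infectivity simply followed RNA content, the packaging defect would explain a threefold fall, so the mutant is also roughly three times less infectious per packaged genome. This suggests an additional defect, perhaps in RNA dimerisation, particle maturation or reverse transcription, although this assay does not identify which step is affected.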